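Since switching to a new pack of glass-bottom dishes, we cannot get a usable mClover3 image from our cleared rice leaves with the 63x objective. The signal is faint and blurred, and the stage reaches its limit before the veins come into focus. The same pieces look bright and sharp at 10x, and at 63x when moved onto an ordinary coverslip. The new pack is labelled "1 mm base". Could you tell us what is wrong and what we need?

The dish base is almost certainly too thick. Most 63x objectives are corrected for 0.17 mm glass and have a working distance of only about 0.1 to 0.3 mm, so they cannot focus through 1 mm. A 10x has millimetres to spare and is far less sensitive to glass thickness. Your coverslip test shows that the samples and objective are fine.

You need dishes with a #1.5 or #1.5H coverglass bottom, about 0.17 mm thick. Stop using the new pack at 63x, because driving the lens into the base can damage it, and a correction collar will not cover that difference.

Until replacements arrive:

- Mount the pieces in clearing solution on a large #1.5 coverslip, with a second one on top and a thin spacer or ring of vacuum grease to prevent crushing and drying.
- Keep the leaf flat against the glass facing the objective, since any gap uses up working distance.
- Save the thick dishes for clearing and 10x screening.

If deep veins still look dim through the correct glass, try a glycerol or silicone immersion objective, which matches cleared tissue better than oil. As the stage has been reaching its limit, ask whoever looks after the microscope to check the front lens for scratches.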